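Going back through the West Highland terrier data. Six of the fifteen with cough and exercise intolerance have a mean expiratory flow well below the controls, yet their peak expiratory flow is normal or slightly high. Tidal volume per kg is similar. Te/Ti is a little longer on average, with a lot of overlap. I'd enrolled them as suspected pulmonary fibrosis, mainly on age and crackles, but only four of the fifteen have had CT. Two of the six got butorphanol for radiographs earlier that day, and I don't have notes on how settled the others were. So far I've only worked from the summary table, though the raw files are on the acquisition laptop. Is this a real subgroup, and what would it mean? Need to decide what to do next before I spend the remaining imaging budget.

It could be real. With similar tidal volume, lower mean expiratory flow means longer expiration, and a preserved peak suggests fast early emptying followed by a slow tail or a pause. Severe bronchial collapse can produce that tail, even with Te/Ti overlapping controls. Hold the imaging money until you've opened the raw files.

1. Compare rate and absolute Te, with and without the two butorphanol dogs, and check how the software defines mean flow.
2. Inspect flow against time, blind to group. A normal expiration followed by a pause at zero flow suggests sedation or relaxation. Recalculate without the pause and see whether the difference disappears.
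3. Look for a long tail of continuing low flow. It moves little air, so the loop may not be scooped. Over five to ten steady breaths, take the median share of Te left once flow falls below 25% of peak. More than about 0.14 is a provisional flag for bronchomalacia, but may not distinguish it from chronic bronchitis. Both can cause cough and crackles. Fibrosis alone more often gives fast, shallow breathing, though they can coexist.
4. Exclude mask leak and drift by checking the zero baseline and comparing inspired and expired volumes.
5. Repeat the six, plus a few controls, settled and unsedated on another day, watching for abdominal effort.

If the tail reproduces, put the budget into CT with expiratory images in those dogs and a few of the other nine, adding bronchoscopy under the same anaesthetic. If it vanishes, drop the subgroup and use CT to confirm fibrosis, remembering that a normal trace doesn't exclude collapse.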